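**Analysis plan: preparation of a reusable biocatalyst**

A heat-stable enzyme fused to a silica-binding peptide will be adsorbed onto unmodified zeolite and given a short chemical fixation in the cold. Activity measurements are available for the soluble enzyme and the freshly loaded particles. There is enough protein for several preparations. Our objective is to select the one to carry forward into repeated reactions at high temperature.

The primary outcome will be activity remaining bound after deliberate elution. Ranking preparations after ordinary washing would mislead us, because the reversible peptide holds even unlinked enzyme in place. Lasting attachment requires a protein network, and mild fixation can leave about half the enzyme free to escape.

We will compare 0.5%, 3% and 10% glutaraldehyde, applied for 1.5 hours at 4 °C and pH 6, alongside an untreated control. Washed samples will receive three five-minute extractions with 1 M betaine, pH 6, at room temperature. The control must release its enzyme for the test to count.

Particle and eluate activities will each be divided by starting activity. Active eluates will indicate insufficient crosslinking, whereas a reduced sum will suggest inactivation or restricted diffusion. We will select the lowest concentration that stops elution while preserving activity, expecting that this may be 10%. Support for that value is narrow, which is why we are titrating. Reuse will then be measured with the intended substrate, retaining the untreated control.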